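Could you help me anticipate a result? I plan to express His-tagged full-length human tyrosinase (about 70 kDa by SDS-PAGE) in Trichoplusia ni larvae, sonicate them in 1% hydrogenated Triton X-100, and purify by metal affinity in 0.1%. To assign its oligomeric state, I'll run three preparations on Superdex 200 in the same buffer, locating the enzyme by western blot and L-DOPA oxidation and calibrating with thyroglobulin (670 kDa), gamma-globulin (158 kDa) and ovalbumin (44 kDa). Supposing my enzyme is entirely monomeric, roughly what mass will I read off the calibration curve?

Let's draw what actually travels down the column. Full-length tyrosinase has a glycosylated catalytic domain and a single transmembrane helix near its C terminus. Once we extract it, that helix needs a detergent coat. Our 0.1% hydrogenated Triton is several times its critical micelle concentration, so the coat stays on throughout the run.

How much does that add? To make a monomer look like a dimer, we need about another 70 kDa. A Triton-type micelle is roughly 90 kDa, and a membrane anchor commonly carries something of that order. Adding it to our 70 kDa protein gives roughly 160 kDa. The standards are soluble proteins that bind little of this detergent, so running them in the same buffer does not cancel the effect. Western blotting and L-DOPA oxidation tell us where the enzyme elutes, but not what makes up the particle.

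We should also remember that the column responds to hydrodynamic size. Glycans and the elongated shape of a domain attached to a micelle could raise the apparent mass further. That is probably a smaller effect than the detergent, but it makes the estimate approximate.

So we should expect an entirely monomeric enzyme to read at roughly 140 to 200 kDa, near the 158 kDa gamma-globulin standard and well ahead of the 70 kDa position. It will look like a dimer, reproducibly across all three preparations, and this calibration cannot assign its oligomeric state. To do that, we need to separate protein mass from detergent mass, for example by size exclusion with light scattering, refractive index and UV detection, or by sedimentation equilibrium with the detergent density-matched. Crosslinking followed by SDS-PAGE would be a simpler supporting check.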